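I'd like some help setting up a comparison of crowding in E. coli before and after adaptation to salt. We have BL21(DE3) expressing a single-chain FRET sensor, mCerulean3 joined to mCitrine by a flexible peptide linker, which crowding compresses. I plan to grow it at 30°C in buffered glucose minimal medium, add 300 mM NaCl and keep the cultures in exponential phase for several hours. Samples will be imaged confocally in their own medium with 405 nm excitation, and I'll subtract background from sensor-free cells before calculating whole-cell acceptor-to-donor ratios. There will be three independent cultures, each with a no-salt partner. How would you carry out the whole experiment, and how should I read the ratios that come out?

The sensor begins as one chain whose fluorophores must both mature. Slower growth in salt allows more maturation, but dark-donor molecules contribute little at 405 nm, and better acceptor maturation raises the ratio. With steady expression, the net shift is likely to be small, mattering mainly for differences of a percent or two.

The chain could then be cleaved, leaving donor fluorescence in the cell without FRET. Mimicking a 5% fall would require roughly an extra tenth of the sensors to be cut specifically in salt. That is unlikely in growing BL21, which lacks Lon and OmpT, under this moderate stress. Constant background cleavage would only dampen the response, and in-gel fluorescence of unboiled lysates can confirm integrity. At sampling, imaging in the culture's own medium preserves its osmotic state.

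The experiment can therefore run as planned. Grow cultures for several generations with low, steady expression, split each, and add salt to one half and an equal volume of medium to the other. Keep OD600 below about 0.3 using warm, matching medium, and record growth. Image before salt, within a few minutes afterwards, and at intervals to about five hours. Collect roughly 450–505 nm and above 505 nm at fixed settings, subtract matched sensor-free backgrounds, and compare each culture's mean cell ratio with its partner's.

An initial rise indicates compression as water leaves, and a subsequent decline indicates recovery. A plateau above, at or below the control means higher, restored or lower effective crowding as felt by the sensor, which is not a direct measure of macromolecular concentration.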